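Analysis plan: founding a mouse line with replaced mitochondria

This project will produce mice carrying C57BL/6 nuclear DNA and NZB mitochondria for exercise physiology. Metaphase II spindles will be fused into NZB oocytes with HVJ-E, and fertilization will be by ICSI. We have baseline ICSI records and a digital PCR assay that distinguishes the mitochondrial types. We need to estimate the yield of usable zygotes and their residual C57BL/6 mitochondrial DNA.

**Procedure.** Intact recipients will receive sperm before spindle exchange. Aspiration and HVJ-E fusion can activate oocytes, so reconstructing and resting them first could allow anaphase to begin without sperm and reduce our yield.

Small batches will pass directly from ICSI into 2.5 µM cytochalasin B for 5–10 minutes. We will remove recipient spindles, collect donor spindles with a 12 µm pipette, and trim excess cytoplasm. Each karyoplast will be half exposed to HVJ-E for 40–60 seconds and held against the recipient membrane for 3–5 minutes. Thorough washing will follow fusion.

**Endpoints.** Normal fertilization is the number of zygotes with two pronuclei and a second polar body divided by the number of reconstructed oocytes. We expect it to approach that of concurrent ICSI-only controls. Carryover, measured in sampled embryos, is C57BL/6 mitochondrial copies divided by total mitochondrial copies.

**Validation.** Support comes from one laboratory, and findings elsewhere vary. We will therefore allocate about 80 age-matched oocytes to each order within sessions. Additional transfer-first oocytes will be stained for tubulin and DNA just before injection is due.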